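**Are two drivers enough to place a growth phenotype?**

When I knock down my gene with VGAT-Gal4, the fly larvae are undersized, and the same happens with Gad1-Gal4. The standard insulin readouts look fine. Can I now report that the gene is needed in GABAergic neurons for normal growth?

**Best answer:** You cannot yet, because different neurons could explain each result. The common lines have distinct larval patterns, neither wholly GABA-positive, and VGAT-Gal4 alone hits the insulin-producing cells (IPCs). Those may alter growth even with normal insulin readouts.

Try Ilp2-Gal4 knockdown, then repeat your VGAT-Gal4 experiment with and without Ilp2-LexA plus LexAop-Gal80, including matched controls. Rescue implicates IPCs. Verify their protection by staining, since leftover knockdown imitates a second site and this driver combination is unproven. Report "required in Gad1-Gal4-expressing cells" until a GABA-validated intersection supports more.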